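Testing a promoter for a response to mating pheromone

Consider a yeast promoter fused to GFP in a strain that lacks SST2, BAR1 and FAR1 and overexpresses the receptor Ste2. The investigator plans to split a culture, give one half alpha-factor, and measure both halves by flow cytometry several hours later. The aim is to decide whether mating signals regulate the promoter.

A simple fluorescence ratio can mislead, because pheromone raises GFP in these cells up to about fourfold even from constitutive promoters. Like specific induction, this increase is dose dependent and needs Ste12. Treat a matched constitutive reporter in parallel and subtract treatment-matched autofluorescence. Should that reporter brighten, divide each cell's fluorescence by its side scatter and recalculate treated over untreated. If, as seems likely, altered size and shape underlie the increase, this may cancel it. Accept the correction only when it brings the constitutive ratio close to one.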